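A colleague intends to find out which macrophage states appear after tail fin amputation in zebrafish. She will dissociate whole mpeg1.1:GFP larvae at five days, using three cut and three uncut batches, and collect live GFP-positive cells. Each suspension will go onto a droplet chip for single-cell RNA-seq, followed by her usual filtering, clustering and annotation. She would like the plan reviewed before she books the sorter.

The plan is sound. A GFP sort from these larvae does contain more than macrophages, including cells with neutrophil, metaphocyte, dendritic-like and NK-like markers and others expressing skin and collagen genes. That causes trouble when everything is lysed together and the bulk profile is attributed to macrophages. Her cells are going onto a droplet chip, where each receives its own barcode. The sort only has to enrich for macrophages, and she will decide which cells they are from their transcripts.

She can follow her normal workflow.

1. Dissociate cut and uncut batches side by side, so that handling differences don't line up with injury.
2. Set the GFP gate against nontransgenic siblings, select live singlets, and use the same settings for all six samples.
3. Check viability and concentration, then load within the chip's recommended range. Keep each batch identifiable.
4. Remove empty droplets, poor-quality cells and likely doublets, and assess ambient RNA as usual.
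5. Cluster the cells and assign identities using several markers each. Macrophages should express genes such as *mfap4*. Useful pointers for the remaining clusters are *mpx* for neutrophils, *cldnh* for metaphocytes, *hepacam2* for dendritic-like cells, *eomesa* and *gata3* for NK-like cells, and *col1a2* for the skin/collagen group. Other immune cells also show *mpeg1.1* RNA, so that transcript alone doesn't identify a macrophage.
6. Subcluster the macrophages and compare their states between cut and uncut larvae, treating batches as the replicates.
7. Confirm any state she wants to pursue by HCR in situ hybridization in intact larvae, which will also show whether those cells lie near the wound.

Some reads will go to other cell types, which she can set aside during annotation. She needs neither a purity threshold before loading nor a cross to a second reporter. She should book the sorter and collect on GFP as planned.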